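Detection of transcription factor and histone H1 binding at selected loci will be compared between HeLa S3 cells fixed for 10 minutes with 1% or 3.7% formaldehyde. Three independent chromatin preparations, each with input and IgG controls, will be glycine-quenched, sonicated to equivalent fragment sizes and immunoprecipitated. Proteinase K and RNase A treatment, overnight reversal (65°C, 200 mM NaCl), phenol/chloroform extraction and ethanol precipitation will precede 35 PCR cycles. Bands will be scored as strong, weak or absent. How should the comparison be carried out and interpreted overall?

I first consider what stronger fixation changes. It can capture more transiently bound protein, including mobile H1, but can also mask epitopes and reduce soluble chromatin recovery. Matching fragment sizes removes a major confounder, and separate inputs should expose substantial losses. Overnight reversal with proteinase K should be adequate at either concentration. Remaining effects on antibody recovery are part of the detection difference being tested.

My other concern is that 35 cycles could bring different template amounts to the same plateau. That could hide differences of severalfold between strong bands, but immunoprecipitated DNA is scarce, and the aim is only coarse scoring. A short input dilution series would show whether strong and weak are distinguishable.

I would run the comparison as planned, splitting each culture between fixations, matching chromatin and antibody amounts, and amplifying paired samples together for the same gel. I would score each band against its own input and IgG, accepting differences that recur across the three preparations. A band consistently stronger under one fixation, with comparable inputs and clean IgG, means that condition detects that protein better at that locus. The best condition may differ between H1 and the transcription factors. Two strong bands mean both conditions work, while an absent band means binding was undetected, not necessarily absent.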